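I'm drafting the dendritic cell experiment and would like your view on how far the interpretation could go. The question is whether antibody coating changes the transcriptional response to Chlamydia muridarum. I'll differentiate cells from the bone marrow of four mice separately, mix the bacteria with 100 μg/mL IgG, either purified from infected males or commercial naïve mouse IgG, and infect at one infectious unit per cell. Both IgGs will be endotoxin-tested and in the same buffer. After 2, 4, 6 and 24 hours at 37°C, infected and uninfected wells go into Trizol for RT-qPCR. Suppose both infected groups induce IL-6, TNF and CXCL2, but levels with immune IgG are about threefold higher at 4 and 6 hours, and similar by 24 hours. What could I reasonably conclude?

I'm asking what separates these groups besides specific antibody. Could Chlamydia capture naïve IgG too? It has no established equivalent of protein A, and any nonspecific sticking should occur in both groups. That would tend to narrow the contrast, so it wouldn't explain a threefold increase.

The IgGs also come from different sources. Buffer and endotoxin are covered, but aggregates or subclass composition could alter Fc receptor signalling. Stimulation strong enough to explain this should generally show in uninfected wells given the same IgG, so I'd make sure those wells receive each preparation. If they stay quiet, binding to the bacteria is much the likeliest cause.

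Finally, equal inocula needn't mean equal uptake. Coating could plausibly deliver severalfold more bacteria into cells early on, but I'd count that as a mechanism of the antibody effect.

I'd conclude that immune IgG transiently increases IL-6, TNF and CXCL2 mRNA responses to C. muridarum, by about threefold at 4 to 6 hours, with no evident difference by 24 hours. Opsonization is the likely explanation. I couldn't yet distinguish greater uptake from Fc receptor signalling, or claim increased cytokine secretion or protection.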